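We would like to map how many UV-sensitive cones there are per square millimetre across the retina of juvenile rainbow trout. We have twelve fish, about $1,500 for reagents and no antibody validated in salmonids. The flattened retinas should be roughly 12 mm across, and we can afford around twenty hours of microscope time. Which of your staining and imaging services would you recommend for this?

I don't provide laboratory services, but I'd ask a core facility for wholemount in situ hybridization against SWS1, the UV opsin. A digoxigenin riboprobe with NBT/BCIP detection needs no opsin antibody, works in brightfield and should fit your budget in an equipped lab.

- Dark-adapt fish for one to two hours, mark dorsal, remove the pigment epithelium and fix retinas overnight in 4% paraformaldehyde at 4°C.
- Optimize on two fish, including a sense control. Start with a 600 to 1,000 base probe at 60 to 65°C.
- Image one retina from each remaining fish at 20x or 40x. A 1 mm grid gives roughly 100 sites, and 90 minutes per retina on a motorized stage leaves five hours for pilots, checks and repeats.
- Count offline in 100 by 100 micron frames, multiplying by 100 for cones per square millimetre.
- Hybridization may strip off cones, so leave the other eye unhybridized and compare total single cone densities at matching sites in a few fish, allowing for shrinkage. A shortfall means your UV counts are probably low too.

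HCR fluorescent labelling is better if you want UV and blue opsins together, which helps because young trout switch single cones from one to the other. Get a quote first. If labelling fails, counting corner cones with DIC in the unhybridized retinas is cheap, although position doesn't establish opsin identity.

Use similarly sized fish and record their stage, since UV cone distribution changes considerably with growth.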